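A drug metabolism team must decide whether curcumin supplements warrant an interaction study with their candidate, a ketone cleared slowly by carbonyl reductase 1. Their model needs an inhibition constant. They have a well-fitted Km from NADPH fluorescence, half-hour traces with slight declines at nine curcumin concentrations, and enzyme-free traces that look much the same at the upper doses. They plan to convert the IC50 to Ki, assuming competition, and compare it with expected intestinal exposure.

Competitive Ki = IC50/(1 + [S]/Km), so the decision inherits any IC50 error. Each net slope equals qv + e, where q is NADPH brightness, v is rate and e is blank mismatch. Curcumin absorbs the assay light, lowering q as inhibition lowers v, so e can drive slopes negative. Recalibrating q preserves that sign.

Product has essentially no background. Therefore stop reactions while linear, quantify the alcohol by chromatography and mass spectrometry, and refit IC50 using v = [product]/time. State which readout supplied Km. Evidence across enzymes is thin, so compare both readouts in shared wells.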